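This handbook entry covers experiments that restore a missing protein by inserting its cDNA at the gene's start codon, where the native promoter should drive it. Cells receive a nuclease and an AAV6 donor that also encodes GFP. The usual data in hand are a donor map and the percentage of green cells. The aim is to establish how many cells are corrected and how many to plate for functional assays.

Green cells arise whenever something drives GFP. If GFP has its own promoter, it shows only that the donor is present. Half the cells can fluoresce while essentially none makes the intended protein, possibly because the internal promoter suppresses the native one despite an intervening polyA. Evidence for this failure is narrow, the mechanism is unproven, and two-cassette donors work at some loci, so test yours.

1. Build cDNA without its stop codon, P2A, GFP, WPRE and polyA between homology arms of about 850 bp. **Include no internal promoter.** This matters most, because GFP then depends on translation of the cDNA.
2. Keep the AAV genome below about 4.7 kb, because oversized donors edit less efficiently.
3. Pilot in cells lacking the protein, since residual protein hides failure. Include healthy, unedited and donor-only controls.
4. Stain for the protein and compare its intensity with healthy cells. Divide the background-corrected protein-positive fraction by the GFP-positive fraction. Trust GFP only if this ratio is near one.
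5. If it is low, run junction PCR or ddPCR with one primer outside the homology arm, so free donor is not counted. Frequent correct integration without protein requires redesign, because sorting cannot restore expression.
6. Divide the expressing cells required by the measured protein-positive fraction to get the number to plate. For an untested two-cassette donor, that fraction may be near zero.
7. To save vector, titrate AAV6 in serum-free medium, starting two hours before electroporation. Restore serum about four hours after adding virus.
8. Confirm function in bulk and GFP-positive cells, since staining does not prove activity. For cell-intrinsic functions, expect bulk rescue roughly proportional to the corrected fraction.

Do not select with a 2A reporter while the target gene is silent, as in some progenitors, because correctly edited cells will be dark.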